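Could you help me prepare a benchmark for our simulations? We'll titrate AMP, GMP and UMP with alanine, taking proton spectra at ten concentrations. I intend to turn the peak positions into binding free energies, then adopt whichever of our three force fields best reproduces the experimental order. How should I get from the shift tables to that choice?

Secure the experimental order first. With glycine, switching AMP protons can reverse a ranking, and alanine might behave similarly, rewarding the wrong force field.

Obtain a Kd from every resolved, nonexchanging proton. Keep conflicting values separate if they come from large, saturating shifts. Given agreement, or outliers only among small or almost linear shifts, fit one Kd jointly per nucleotide, show the spread and rerank without each proton. Joint fits serve proteins and cyclodextrins well, though their accuracy here is unconfirmed.

Score force fields only against differences that exceed uncertainty and survive every refit retaining a well-constrained curve.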